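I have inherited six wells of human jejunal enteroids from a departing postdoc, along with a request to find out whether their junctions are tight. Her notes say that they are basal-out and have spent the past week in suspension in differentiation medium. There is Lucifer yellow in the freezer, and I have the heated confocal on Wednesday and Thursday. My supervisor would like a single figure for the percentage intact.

I should fill the lumens with dye first, watch whether it stays, and then show that EDTA lets it out. With this orientation, apical efflux points into the cavity. Differentiated cells can push Lucifer yellow in there, probably through BCRP, so if I equated bright with leaky I could fail the healthiest ones.

I can't assume this line does it. The evidence is slight, the pump's identity is inferred, and other groups have had mixed results. Wednesday is for checking. I'll confirm polarity with an actin stain and time the rise in luminal signal with 100 µM dye at 37°C, expecting to need about 30 minutes. A companion sample gets Ko143, which should reduce loading if BCRP is responsible. If untreated lumens stay dark until I open the junctions, plain exclusion may do.

Assuming they load, on Thursday I'll bring them to the plateau and mark about 40 positions. The little round ones with thin walls get their own tally, since they may be stem-like and not yet sealed. I'll return to each position over 90 minutes, leaving calcium and dye in the medium. My spreadsheet needs R, which is lumen divided by adjacent bath, and R(t)/R(0), with the end of loading as zero. A sound enteroid should give a fairly flat trace.

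Then comes EDTA. I must look up the medium's calcium and magnesium and exceed their total. After 30 minutes, R should have dropped toward one. My cutoff goes wherever it separates untreated retention values from EDTA values.

Could pumping keep a slightly leaky lumen topped up? It could, so I'll rinse the bath dye from a spare well and follow luminal intensity, minus background, against its starting value.

The figure I hand over will be the percentage that loaded, held and emptied. Beside it I'll give the number that never loaded, because I can't tell whether those leak or just pump weakly.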